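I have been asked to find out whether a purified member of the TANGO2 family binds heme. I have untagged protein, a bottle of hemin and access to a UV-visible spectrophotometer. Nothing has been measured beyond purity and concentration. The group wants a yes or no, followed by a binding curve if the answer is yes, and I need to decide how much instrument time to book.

I'll book the whole day. Hemin is ferric, and this family's Soret peak may stay hidden beyond four hours, so an early scan or quick titration could falsely say no. Dithiothreitol (DTT) can hasten and enlarge that peak. I'll therefore mix protein and hemin at 10 µM each, with and without 5 mM fresh DTT, and follow 412 nm through six hours of dark incubation. Each condition needs equally aged protein-only and hemin-only controls to subtract. Evidence across the family is thin, so I'll plan the titration only after seeing my time course.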